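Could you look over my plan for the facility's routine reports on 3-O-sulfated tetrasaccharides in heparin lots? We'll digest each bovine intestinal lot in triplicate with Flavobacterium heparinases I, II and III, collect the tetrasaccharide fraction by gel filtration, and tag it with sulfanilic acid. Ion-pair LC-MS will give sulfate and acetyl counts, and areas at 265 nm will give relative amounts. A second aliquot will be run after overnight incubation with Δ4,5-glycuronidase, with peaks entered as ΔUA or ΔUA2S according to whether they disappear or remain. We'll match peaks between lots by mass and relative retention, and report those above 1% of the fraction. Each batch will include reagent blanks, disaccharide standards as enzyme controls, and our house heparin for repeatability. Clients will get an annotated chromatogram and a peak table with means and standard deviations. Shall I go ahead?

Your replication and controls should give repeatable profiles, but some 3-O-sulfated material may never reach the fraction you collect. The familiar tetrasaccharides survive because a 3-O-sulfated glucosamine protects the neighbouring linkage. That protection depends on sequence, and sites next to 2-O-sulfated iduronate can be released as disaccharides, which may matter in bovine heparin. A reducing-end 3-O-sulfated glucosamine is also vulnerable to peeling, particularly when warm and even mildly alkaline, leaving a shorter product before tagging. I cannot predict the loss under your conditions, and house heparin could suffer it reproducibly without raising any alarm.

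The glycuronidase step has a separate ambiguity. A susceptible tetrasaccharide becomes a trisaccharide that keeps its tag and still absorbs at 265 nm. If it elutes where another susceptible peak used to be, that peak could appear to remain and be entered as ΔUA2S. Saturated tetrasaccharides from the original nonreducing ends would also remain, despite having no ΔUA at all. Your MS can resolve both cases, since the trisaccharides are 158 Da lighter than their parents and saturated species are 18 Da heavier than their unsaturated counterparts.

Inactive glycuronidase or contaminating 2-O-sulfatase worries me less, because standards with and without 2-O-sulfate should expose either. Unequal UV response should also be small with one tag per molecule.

That leaves an unsaturated parent that truly survives active enzyme. Must it be 2-O-sulfated, or could it simply be a poor substrate? Neither its mass nor your standards can tell. No general principle predicts this, but limited experimental evidence indicates that many 3-O-sulfated tetrasaccharides resist glycuronidase with their 2-OH free. Survival therefore leaves the position unassigned, and you need a test that responds to the sulfate itself.

Make the calls with Δ4,5 2-O-sulfatase instead, comparing extracted ion traces of treated and untreated aliquots. Loss of a parent, matched by growth of a species 80 Da lighter at another retention time, supports ΔUA2S. A parent that stays put while a known 2-O-sulfated tetrasaccharide converts is probably ΔUA.

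Before the first report, also sample one unfractionated digest at the normal and doubled digestion times to look for losses to shorter products. Then go ahead, describing the results as shares of the heparinase-resistant tetrasaccharide fraction.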